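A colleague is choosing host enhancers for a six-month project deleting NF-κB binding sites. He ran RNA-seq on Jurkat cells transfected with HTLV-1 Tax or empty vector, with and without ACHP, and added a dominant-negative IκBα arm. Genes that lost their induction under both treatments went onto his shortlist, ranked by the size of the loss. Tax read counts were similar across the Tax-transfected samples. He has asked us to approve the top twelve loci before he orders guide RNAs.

Most people would begin as he did, by trusting the genes on which both treatments agree. However, each treatment can shorten the life of Tax protein, which relies on NF-κB activity in T cells. The overlap may therefore include genes that merely need plenty of Tax, and those could rank at the very top. Tax read counts cannot reveal this, and filtering again with an NF-κB-defective mutant would repeat the bias. He could spend months deleting irrelevant sites.

Many Tax targets do require NF-κB, and findings on Tax depletion are inconsistent across laboratories. We should ask him to test his own system before ordering.

1. He should measure Tax by western blot, within the linear range, in material from the same cultures and harvest as the RNA. That may require a repeat. Unchanged protein would clear the shortlist of this objection.
2. He should compare protein with Tax mRNA. A disproportionate protein loss suggests regulation after transcription, and a cycloheximide chase would show whether decay is faster.
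3. If Tax is depleted, he should transfect uninhibited cells with a descending series of wild-type plasmid amounts, topped up to the same total DNA. Each candidate then gets its own curve of induction against measured Tax. One correction factor for all genes will not work, because their responses may bend differently.
4. He should score each gene as (observed fold change − 1) / (fold change predicted at the same Tax level − 1), and rebuild the ranking from this retained fraction. Scores far below one favor an additional NF-κB role. Scores near one could arise from Tax loss alone. Genes predicted to be near baseline remain unclassified.
5. For the finalists, he should check whether brief inhibition lowers nascent RNA before Tax protein declines.

The deletion effort should go first to genes that pass steps 4 and 5. His present list should be labeled as treatment-sensitive genes, whose response may reflect lost signaling, lost Tax, or both.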